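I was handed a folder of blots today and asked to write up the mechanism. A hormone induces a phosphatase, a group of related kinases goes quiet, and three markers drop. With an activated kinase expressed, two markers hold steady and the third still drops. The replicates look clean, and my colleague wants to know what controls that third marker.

Several kinases were switched off, but only one was switched back on. My third marker could easily belong to a relative that stayed off, so I cannot call it independent of the family.

I will ask for individual isoform knockdowns, checked for specificity, with all three markers blotted together. I also need to know whether depleting the phosphatase protects the marker from the hormone, and whether inhibiting the whole family lowers it. If everything points to a relative, I will call that route probable until we test its active form.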